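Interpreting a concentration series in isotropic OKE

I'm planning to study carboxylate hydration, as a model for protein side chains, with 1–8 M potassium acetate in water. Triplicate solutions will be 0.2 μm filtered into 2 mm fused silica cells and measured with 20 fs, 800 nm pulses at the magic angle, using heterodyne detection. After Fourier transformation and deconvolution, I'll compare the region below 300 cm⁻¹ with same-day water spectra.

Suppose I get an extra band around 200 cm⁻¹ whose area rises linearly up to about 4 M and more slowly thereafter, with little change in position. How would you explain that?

Let's start with what could move at 200 cm⁻¹. At the magic angle we see motions that modulate the average polarizability, and stretching a hydrogen bond between water and a carboxylate oxygen fits well. Its period, about 170 fs, is easily resolved with 20 fs pulses.

We also add one potassium per acetate, so could this be a potassium–oxygen stretch? To explain the band, it would have to rival the anion's scattering. Tightly bound ions such as magnesium do give clear polarized hydration modes, but potassium holds water loosely, through largely electrostatic contacts that modulate the polarizability only weakly. We should expect a minor contribution at most.

Now we count water, using rough densities. At 1 M we have about 53 waters per acetate, at 4 M about 11, and at 8 M about four. A carboxylate takes roughly five or six, and potassium another six or seven. Demand for separate shells therefore meets supply near 4 M, just where our curve bends. Beyond that, the ions must share water and increasingly touch, so each added acetate brings fewer new hydrogen bonds.

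Could the bend be optical instead? The refractive index rises only from about 1.33 to roughly 1.4, and the solutions barely absorb at 800 nm. The resulting changes in reflection and local field are modest and smooth, so they could adjust the slope but are unlikely to produce a marked rollover.

We would therefore assign the band to the acetate–water hydrogen-bond stretch, O–H···O. Its area rises linearly while each acetate gains a full hydration shell, then more slowly as water runs short and solvent-shared and contact ion pairs become common. The steady position suggests that the remaining bonds keep about the same stiffness while their number per acetate falls, although the bend alone won't give us a contact-pair fraction.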